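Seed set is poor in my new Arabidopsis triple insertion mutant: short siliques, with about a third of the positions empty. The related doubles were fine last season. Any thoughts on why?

My first suspicion is a chromosomal translocation from one of the insertion lines. These are common in T-DNA stocks and usually harmless when homozygous, so the doubles could look fine. Crossing can make them heterozygous, and up to half the pollen and ovules then abort. This is especially likely if any insertion is still segregating, and less so if all three are confirmed homozygous.

Growing conditions come next, since the doubles were grown in another season. A spell near 30 °C, drought or thrips can all reduce seed set. The third possibility is real redundancy, with the three genes sharing a role in fertility. That becomes my favourite if the triple is homozygous and uniformly affected beside healthy controls.

Open about ten siliques per plant, eight to ten days after flowering, skipping the first few on the stem, which often set poorly anyway. Tiny shrivelled ovules mean failed gametophytes or fertilisation, whereas larger white or brown seeds mean abortion after fertilisation. Check pollen with Alexander stain, too. A substantial dead fraction together with shrivelled ovules fits a translocation, while viable pollen that never reaches the stigma suggests short filaments or poor anther opening. Reciprocal crosses with wild type will show which side is failing: if wild-type pollen restores full set, the ovules are fine.

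Then grow about 20 genotyped progeny beside the doubles and wild type at 20 to 22 °C. If everything recovers, it was the conditions. A translocation heterozygote gives roughly equal numbers of fertile and semisterile offspring, so just keep a fertile triple. Semisterile F1 plants from a cross to wild type also point to a rearrangement. If every triple remains affected, complement with one gene or rebuild it with independent or CRISPR alleles before claiming a fertility function, and use long-read sequencing if rescue fails.

Meanwhile, harvest each plant separately, because pooling would hide the segregation. You should still get plenty of seed.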